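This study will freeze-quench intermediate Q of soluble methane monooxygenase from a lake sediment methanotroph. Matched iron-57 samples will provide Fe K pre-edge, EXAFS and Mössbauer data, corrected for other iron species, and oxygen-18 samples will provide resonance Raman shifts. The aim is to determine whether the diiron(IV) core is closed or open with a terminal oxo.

We will put an asymmetric closed core with terminal hydroxide among the candidates, beside symmetric closed and open cores. Its calculated area is about four times the symmetric value and within the open range, so omitting it would make intensity look decisive. Other data disfavor that model for this enzyme, but area cannot.

All models will be built in the protein with varied bridges and terminal protonation. TD-DFT areas will share one calibration against known complexes and carry at least 10% error.

EXAFS distances will be compared with our recalculated ranges, expected near 2.8–3.0 Å for closed cores and from 3.2 Å for open ones, allowing 0.2 Å. Mössbauer simulations will combine both calculated isomer shifts, good to about 0.1 mm/s, with the observed quadrupole splitting. A single narrow doublet will count against asymmetric closed cores, and its position must also fit. We will compare pre-edge shape, weighted energy and Raman isotope shifts, and disclose misfits.

We will favor the best combined match to pre-edge, distance and Mössbauer data, without calling it proof.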